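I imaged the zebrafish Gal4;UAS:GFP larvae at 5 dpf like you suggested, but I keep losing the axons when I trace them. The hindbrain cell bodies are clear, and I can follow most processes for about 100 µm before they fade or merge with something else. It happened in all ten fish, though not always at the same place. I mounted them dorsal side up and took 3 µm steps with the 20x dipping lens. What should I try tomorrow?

Try finer z steps first. At 3 µm, thin axons are poorly sampled and crossing fibers blend together, which fits losing them at varying places.

1. Rescan one troublesome region at 1 µm steps or slightly less, with pixels around 0.3 µm and, on a confocal, a pinhole of 1 Airy unit. Use a higher-NA dipping lens if you have one.
2. Expose for the axons and let the cell bodies saturate. Average two to four times and increase laser power with depth, checking for bleaching.
3. Mount the anesthetized larva close to the surface of 1 to 1.5% low-melting agarose. Try one on its side, since axons that dive ventrally or pass beneath pigment may be clearer that way.
4. Trace through the slices with orthogonal views, for example in Fiji's SNT. Maximum projections create false mergers.

Trace that first stack before imaging more fish. Fading beneath dark patches means pigment, so use nacre fish or PTU from about 24 hours for the next clutch. Steady fading with depth calls for two-photon imaging, or anti-GFP staining and clearing.

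If axons stay bright but still merge, they are probably bundled, and you need sparser labeling. Inject a UAS-driven membrane-targeted red reporter plasmid into one-cell embryos and select larvae with isolated neurons.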